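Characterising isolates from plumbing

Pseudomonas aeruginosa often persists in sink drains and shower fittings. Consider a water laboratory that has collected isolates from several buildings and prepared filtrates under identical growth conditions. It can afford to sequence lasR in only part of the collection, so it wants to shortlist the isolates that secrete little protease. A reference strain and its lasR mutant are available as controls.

Most analysts would reach for a "total protease" substrate such as hide powder azure, confirm that it separates the controls, and screen the collection. However, some lasR mutants digest hide normally, and success in one genetic background does not validate another. Such isolates would never reach the shortlist.

Screen with casein and elastin together. Casein clearing reflects several LasR-regulated enzymes, whereas elastin breakdown mainly reflects LasB. Equalise the filtrates by harvest density, then measure clearing around disks carrying 30 µL on skim milk agar after 16 hours at 37°C. In parallel, shake filtrate with Elastin-Congo Red, centrifuge, and read blank-corrected A495. Calibrate both assays with diluted wild-type filtrate and set thresholds between the controls. Shortlist isolates that are low in both, whatever their hide result, and retest borderline or split cases.

This advice rests on a small range of laboratory and clinical strains, so its reach in plumbing isolates is uncertain. Sequencing a few apparently intact isolates helps to check for missed mutants.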